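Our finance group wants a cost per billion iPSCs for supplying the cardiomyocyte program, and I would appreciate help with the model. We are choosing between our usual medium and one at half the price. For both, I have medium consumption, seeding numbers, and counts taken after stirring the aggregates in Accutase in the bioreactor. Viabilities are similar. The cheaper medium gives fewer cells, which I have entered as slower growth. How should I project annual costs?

Hold off on that growth entry. The cheaper medium may grow just as many cells and then lose them during dissociation. Losses of one to two thirds can leave viability looking respectable, since ruptured cells drop out of the count.

First, separate growth from recovery in both media. Take 3 mL from each fully suspended culture before harvest, spin it down, and incubate it in 1 mL Accutase at 37°C for 20 minutes, keeping vessel and tube times equal. Flick every five minutes, triturate at the end, and count in triplicate. One third of that concentration, times the remaining culture volume, gives the cells available. Recovery is cells harvested divided by cells available.

If recovery matches your usual medium, poorer growth is a fair reading. If it is much lower, suspect sensitivity to stirring, because the tube had just as long in enzyme. Gentler harvesting might help, but it is untested, so budget no savings from it yet.

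Finally, divide run cost by billions of viable cells actually collected. Project annually only after recovery, expansion, and morphology stay stable through three successive bioreactor passages.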